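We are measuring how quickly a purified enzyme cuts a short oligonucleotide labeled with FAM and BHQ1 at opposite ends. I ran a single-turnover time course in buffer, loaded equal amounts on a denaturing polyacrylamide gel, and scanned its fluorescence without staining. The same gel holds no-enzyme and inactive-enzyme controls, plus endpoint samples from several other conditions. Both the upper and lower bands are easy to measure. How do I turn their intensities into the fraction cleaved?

Use your time course to find how much brighter the product is than the substrate within this gel. BHQ1 can stop quenching efficiently during a denaturing run, so intact probe can exceed half the brightness of equimolar product. A factor taken from solution or FRET distances could then put your cleavage estimates too low by twofold or more. Using no correction errs upward, usually by less.

First, locate the intact band from the controls and subtract background from all bands. Fit the product and substrate signals together, sharing k:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

Here Pmax is the product plateau, S0 is the initial substrate signal, and C is the substrate plateau. The brightness factor is signal gained over signal lost, f = Pmax/(S0 − C).

Next, calculate P/(P + f × S) for every sample, and confirm that the denominator stays level through the time course.

The likely explanation, chemical modification of BHQ1, is unproven, and evidence across probes is limited. Measure f again whenever you change the probe or gel conditions.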